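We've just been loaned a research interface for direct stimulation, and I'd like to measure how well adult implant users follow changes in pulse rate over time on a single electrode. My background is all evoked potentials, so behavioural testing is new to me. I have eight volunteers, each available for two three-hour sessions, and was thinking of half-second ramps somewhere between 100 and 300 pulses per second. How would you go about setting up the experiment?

I would play a rising and a falling 500 ms ramp in random order and ask which rose. Give both the same range within a trial, since listeners may mistake a higher sound for a rising one, especially if judging one ramp alone. Centre them on 173 pps, roved by 10% between trials, starting near 120 to 250 pps. Shrink the logarithmic extent after two consecutive correct answers and enlarge it after each error, averaging the last six of ten reversals.

Use session one to set comfortable levels on one apical or middle electrode, balance loudness across rates, and train with feedback. Raise current gradually, within charge and compliance limits, checking 300 pps first because it is usually loudest. Clinical map levels will not transfer.

In session two, recheck loudness and collect four to six tracks, with breaks, plus steady rate discrimination for comparison. If anyone struggles, measure percent correct on the full 100 to 300 pps ramp instead.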